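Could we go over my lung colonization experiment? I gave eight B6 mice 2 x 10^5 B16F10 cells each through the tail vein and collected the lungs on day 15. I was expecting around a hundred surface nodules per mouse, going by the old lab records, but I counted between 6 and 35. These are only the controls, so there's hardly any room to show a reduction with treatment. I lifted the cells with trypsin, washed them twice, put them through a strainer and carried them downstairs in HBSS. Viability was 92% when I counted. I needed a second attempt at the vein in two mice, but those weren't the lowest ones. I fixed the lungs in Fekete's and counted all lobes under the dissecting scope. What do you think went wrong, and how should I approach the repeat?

With all eight low, I'd suspect the cells more than your injections. My best bet is that they lost fitness before injection, through overconfluence, long trypsinization or waiting in HBSS, none of which 92% viability at counting excludes. Next is a stock that colonizes less well than the one in the old records, as B16F10 drifts with passage. Third is underdosing, from settling or from counting before the washes and strainer.

Check whether nodule counts fell with injection order, then do a mock preparation, including the trip downstairs, and recount from the syringe after your usual delay. If number and viability hold up, suspect the stock or how it was grown.

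For the repeat, thaw an early passage, mycoplasma negative vial, stay below 80% confluence at every passage and harvest at 50 to 70%. A pellet that has gone from gray or white to black suggests overgrown cells, which can form skin tumors poorly. That may not hold for lungs, so record the color alongside your nodule counts. Trypsinize briefly, quench with serum, and count after straining. Keep cells on ice in calcium and magnesium free HBSS, mix before loading each syringe, and inject 200 µl within 30 minutes into warmed mice.

First pilot 2 x 10^5 and 4 x 10^5 cells in four or five mice each, matching the old records for age, sex and supplier. Inject slowly, since higher doses raise the embolism risk. Pick the dose giving roughly 100 countable nodules, and if neither does, get fresh stock. Look for pale nodules on your existing lungs too, as they're easily missed.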